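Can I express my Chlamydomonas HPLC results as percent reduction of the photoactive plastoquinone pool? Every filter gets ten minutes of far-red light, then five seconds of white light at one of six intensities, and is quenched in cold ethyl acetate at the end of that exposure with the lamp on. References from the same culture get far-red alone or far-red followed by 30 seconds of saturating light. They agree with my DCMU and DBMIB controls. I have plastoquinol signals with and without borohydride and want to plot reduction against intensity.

Yes, the standard scaling suits this experiment. It becomes misleading when Chlamydomonas spends minutes in light that reduces plastoquinone. Reduction can then go beyond a brief saturating reference, probably through exchange with stored plastoquinone. Your white light lasts five seconds, less than the reference itself, and all filters start from the same far-red treatment. Samples and reference therefore probe the same rapidly accessible pool.

For each extract, divide the untreated plastoquinol signal by the signal after full reduction with 5 mM NaBH₄ to obtain F. Then calculate 100 × (F − F_ox)/(F_red − F_ox), where F_ox is the far-red value and F_red is the saturating-light value. Plot that against intensity and read it as percent reduction of the photoactive pool. Your inhibitor controls support both endpoints.

Include the uncertainty of the references in your error bars, because the gap between them is fairly narrow and points near either end may scatter slightly past it. List the F values and illumination details with the figure, and go ahead with your curve.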